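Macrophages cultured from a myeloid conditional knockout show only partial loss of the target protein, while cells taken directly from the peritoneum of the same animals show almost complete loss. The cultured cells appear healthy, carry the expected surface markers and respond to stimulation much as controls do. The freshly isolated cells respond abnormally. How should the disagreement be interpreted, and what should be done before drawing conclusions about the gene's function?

The likeliest explanation is that the cultures contain many cells that escaped deletion and mask the phenotype, so their normal response is not evidence that the gene is dispensable. There are three possibilities to consider.

- Deletion may be incomplete, as is common with LysM-Cre in marrow cultures, and escapers will take over if the gene supports survival or growth. Surface markers would not reveal this.
- Deletion may be recent, leaving a stable protein that has not yet decayed. A few more days in culture should help.
- The peritoneal phenotype may depend on the tissue environment, including inflammation or altered cell composition in the knockout.

First, measure the intact floxed allele by qPCR alongside protein on days 3, 5, 7 and 10, using sorted peritoneal macrophages for comparison. A rising intact fraction indicates selection, a persistently high one indicates inefficient Cre, and a deleted allele with lingering protein indicates slow turnover. Check early cultures for cell death too.

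Then repeat the stimulation with near-complete loss. A flox/null genotype helps with inefficient recombination, but may favor escapers if progenitors need the gene. For caspase-8, try flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF, checking deletion again because success varies between labs. Acute deletion in differentiated cells using CreERT2 or Cas9 limits selection. Include Cre-only controls and compare equal numbers of purified macrophages.

If the defect appears and re-expression rescues it, the function is cell intrinsic. If not, mixed marrow chimeras can distinguish an environmental effect from a requirement specific to peritoneal macrophages.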